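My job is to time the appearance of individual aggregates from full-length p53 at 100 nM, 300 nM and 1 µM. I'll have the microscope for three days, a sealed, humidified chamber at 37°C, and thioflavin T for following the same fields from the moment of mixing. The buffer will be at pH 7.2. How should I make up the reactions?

Evaporation is the obvious worry over three days, but the chamber handles that.

What gives me pause is that my means of observation will be acting on the sample throughout, and could change the events I'm timing. Pacing heart cells to standardise recordings can similarly conceal differences in beat duration, probably by pre-empting a natural voltage drift.

My intervention is the dye. A tenfold excess over my highest protein concentration would mean 10 µM, which suppresses dilute p53 aggregation, possibly by binding intermediates. I'd make the protein look more stable than it is.

So I want only enough to see by. I'll start at 1 µM everywhere, which gives usable images even with equimolar protein, without significant inhibition. At 100 nM protein, I'll try 0, 0.5, 1, 5 and 10 µM, levelling the dye before endpoint counting. I'll keep the lowest that works live and matches growth without dye.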